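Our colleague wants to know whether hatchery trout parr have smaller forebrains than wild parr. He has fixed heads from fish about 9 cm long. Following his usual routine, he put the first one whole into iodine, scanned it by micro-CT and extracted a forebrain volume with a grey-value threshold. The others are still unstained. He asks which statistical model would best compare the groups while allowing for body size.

These volumes come from counting voxels that iodine has brightened past a threshold. Iodine also concentrates in lenses, whose beam hardening can push neighbouring forebrain below that threshold. Differences in eye size could then masquerade as differences in brain size. Before staining the remaining heads, he should cut both lenses free through small openings at the corneal rim and remove them, keeping the eye cups in place. With daily solution changes, stain will reach the brain through closed skulls within days. He can then model log volume against group and log body size, excluding the first head.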